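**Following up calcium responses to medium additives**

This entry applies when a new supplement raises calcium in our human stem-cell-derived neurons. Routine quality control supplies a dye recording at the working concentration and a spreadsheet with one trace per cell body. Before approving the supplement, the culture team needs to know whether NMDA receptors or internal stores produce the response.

1. Apply several concentrations with MK-801, ryanodine receptor blockade, both and neither, because inhibitor sensitivity can change with dose.
2. Trace neurites and the field's entire cellular area alongside somata. Somatic signals can resist MK-801 and disappear with store blockade despite considerable NMDA receptor entry, probably along processes.
3. Verify negative MK-801 findings by ten-minute ⁴⁵Ca uptake, since even neurite imaging is unproven for excluding entry.
4. Subtract vehicle or blocker-only counts as appropriate, because blockers shift resting uptake. Record NMDA receptor involvement whenever MK-801 suppresses the evoked uptake.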